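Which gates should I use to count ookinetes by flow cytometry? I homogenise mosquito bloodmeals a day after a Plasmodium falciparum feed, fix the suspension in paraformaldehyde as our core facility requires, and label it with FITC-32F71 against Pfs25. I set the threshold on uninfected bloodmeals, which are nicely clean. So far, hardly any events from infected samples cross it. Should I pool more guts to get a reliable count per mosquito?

Check binding before pooling or regating. 32F71 apparently misses paraformaldehyde-fixed ookinetes, and clean negatives cannot expose that failure. The evidence comes from microscopy, so divide a known positive homogenate and compare fixed and unfixed staining under a microscope in containment. Meanwhile, count on coated slides: air-dry the homogenate, fix for two minutes in ice-cold acetone, then stain. Cytometry needs a stain validated with your facility's fixative. If you later want positions, use unfixed whole guts for early oocysts and Giemsa-stained serial sections for invading ookinetes.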